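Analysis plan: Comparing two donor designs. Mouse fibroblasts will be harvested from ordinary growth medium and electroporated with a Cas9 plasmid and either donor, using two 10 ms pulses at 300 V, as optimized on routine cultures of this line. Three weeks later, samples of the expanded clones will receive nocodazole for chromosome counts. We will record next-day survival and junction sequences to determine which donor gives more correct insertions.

Voltage needs lowering, to around 250 V, when fibroblasts spend the night before electroporation in nocodazole, because arrest can make their usual program lethal. Reports on that effect vary between laboratories, so anyone pretreating should check their own line.

Here the drug arrives three weeks after the pulses and cannot affect pulse tolerance. The electroporated cells match those used for optimization. We will therefore keep 300 V, verify survival against unpulsed controls as usual, and compare the donors by the fraction of clones with both junctions correct.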